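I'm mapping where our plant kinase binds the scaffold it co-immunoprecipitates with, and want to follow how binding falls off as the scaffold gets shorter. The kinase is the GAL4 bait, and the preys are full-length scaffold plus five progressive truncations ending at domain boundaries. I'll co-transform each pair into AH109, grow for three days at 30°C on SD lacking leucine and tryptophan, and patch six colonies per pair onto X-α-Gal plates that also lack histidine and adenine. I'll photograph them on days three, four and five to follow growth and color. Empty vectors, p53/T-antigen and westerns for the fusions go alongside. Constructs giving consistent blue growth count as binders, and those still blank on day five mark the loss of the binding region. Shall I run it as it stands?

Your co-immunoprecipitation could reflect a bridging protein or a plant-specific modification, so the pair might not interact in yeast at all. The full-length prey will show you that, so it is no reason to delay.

Your scoring rule leaves a gap, though. What would you call a construct with one blue patch and five blanks? It is neither consistent nor blank, and it would be tempting to discard the odd colony as an artifact. Logic cannot tell you whether that is safe. There is experimental evidence, though not much of it, that a real interaction sometimes lights up only about a tenth of the colonies carrying both plasmids. Your pair may not behave that way, but neither p53/T-antigen nor a good western would warn you if it did.

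Such a binder would essentially never pass your consistency rule, and about half the time it would give six blanks. Even the full-length scaffold could look negative for that reason alone.

I would keep your constructs and change the sampling. Patch 100 individual colonies per pair, without pooling, and do the same for both empty-vector controls. On day five, record the proportion that has grown and turned blue, and call binding from a clear excess over background. Six in 100 against none in 100 is about the least that would persuade me. A lower proportion need not mean proportionally weaker binding, so test the constructs on either side of the apparent boundary by pull-down before you name the binding region.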